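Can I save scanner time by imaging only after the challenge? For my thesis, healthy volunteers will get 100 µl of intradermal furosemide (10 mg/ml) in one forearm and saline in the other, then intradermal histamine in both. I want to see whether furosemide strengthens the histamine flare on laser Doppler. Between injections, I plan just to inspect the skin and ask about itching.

**Best answer:** Looking and asking will miss the response that matters. In healthy forearms, your 1 mg dose roughly doubles the area of raised blood flow left by saline, with no itch or wheal. A final scan lumps that together with histamine's flare. Different groups get different results, so test it on your equipment.

Give several volunteers both pretreatments and omit histamine. Scan 25 cm² before injecting and every minute for ten minutes, logging itch and wheal separately. Measure the contiguous area around each injection above that site's baseline pixel mean plus two standard deviations. Subtract saline from furosemide per person, and add people if the difference is too uncertain.

If the areas agree and there is no itch or wheal, your saline control will do. If not, a reasonable first attempt is to run each pretreatment with and without histamine, alongside a pH-matched vehicle site. A drug-minus-saline gap that clearly grows with histamine suggests sensitisation, while an unchanged gap leaves the question open. Spend your first scanner booking on the pretreatments alone.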